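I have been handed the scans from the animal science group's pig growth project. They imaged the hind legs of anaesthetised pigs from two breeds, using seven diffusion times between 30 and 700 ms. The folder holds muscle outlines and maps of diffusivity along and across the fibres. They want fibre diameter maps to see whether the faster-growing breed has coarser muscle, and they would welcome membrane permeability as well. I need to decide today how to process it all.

A rushed analysis would probably give these pigs fibres that are too thin and membranes that are too leaky. I would get there by steadying the random permeable barrier model with axial diffusivity as its free diffusivity, D0. If D0 is too large, the fit must invent extra restriction, shortening the membrane time scale τ and raising the membrane density ζ. Diameter, 2√(D0·τ)/ζ, drops, while permeability, √(D0/(4τ)), climbs.

I cannot simply guess low, either. Being 0.3 µm²/ms over costs roughly 30 µm, but being that far under can add around 100 µm. Limiting τ does little to rescue diameter, so D0 deserves most of my time.

First I will average each pig's radial diffusivity over a large ham muscle at each time and fit that cleaner curve with all three parameters free. Next I will divide its D0 by the pig's mean axial diffusivity beyond 50 ms. In healthy human legs I would expect about 0.9, with D0 near 1.6 µm²/ms, but that has no histological backing and may not transfer. Each animal's fixed D0 will be our own cohort ratio times its axial mean. I should check that the breeds give similar ratios.

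Then I will bracket τ around the regional estimates, since the human 350–750 ms may not suit pigs. Every voxel gets compared with 100 random dictionaries, each holding 1,000 curves with ζ from 0.1 to 3 and independent noise at our level. I will keep the median of the best matches.

How will I know it worked? Sensible sizes prove nothing when random parameters give them too, so I will overlay my histograms on random draws. I will also rerun at 90% and 110% of D0. A heap of τ values at the floor hints that D0 is high, and a heap at the ceiling hints that it is low.

The group will get the breed ranking by diameter, alongside the regional free fits. I will explain that permeability mostly restates my D0 and τ choices.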